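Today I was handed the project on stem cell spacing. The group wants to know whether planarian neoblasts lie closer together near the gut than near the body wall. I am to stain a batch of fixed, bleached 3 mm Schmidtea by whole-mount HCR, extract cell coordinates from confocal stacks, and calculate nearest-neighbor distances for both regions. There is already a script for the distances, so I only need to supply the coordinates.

The gut lies deep, so my comparison of regions is also a comparison of staining depths. Every dim cell that segmentation misses will make its neighbors look farther apart.

I would normally reach for proteinase K, but it gets label inside while barely brightening the cells. DEEP-Clear S1 does both well, and digesting too gains nothing. Although it was designed to remove pigment, my bleached worms still need it, for 30 minutes at 37°C, followed by washing in SSCT before hybridization.

After two hours with 10 nM probes at 37°C, I will do the four half-hour probe washes at about 23°C. Keeping them warm would cost roughly two thirds of my signal. Since I am relaxing stringency, I need irradiated worms and a no-probe sample.

After overnight amplification and post-fixation, I will use ProLong Glass to hold the coordinates steady. Scale S4 is out because it extinguishes HCR fluorescence.

Bright staining does not prove accurate counting. I will plot cell intensity against depth at fixed settings and hand-count deep planes before calculating any distances.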